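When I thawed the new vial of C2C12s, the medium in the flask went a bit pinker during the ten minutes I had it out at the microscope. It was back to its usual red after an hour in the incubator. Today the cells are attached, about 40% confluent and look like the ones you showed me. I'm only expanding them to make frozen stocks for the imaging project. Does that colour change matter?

No, that colour change is normal. DMEM is buffered with bicarbonate, so outside the incubator it loses CO2, the pH rises a little and the phenol red turns pinker. Going back to red shows that it re-equilibrated, and ten minutes of that won't have harmed cells that are now attached and looking healthy.

Carry on expanding them, and change the medium today if you haven't since thawing, to remove leftover DMSO. The thing to watch with C2C12s is density, because letting them become confluent starts differentiation and can leave you with stocks that fuse poorly. They double quickly, so at 40% they will probably be ready tomorrow. Split at about 60 to 70%, using roughly 1:5 to 1:10.

Freeze them after a passage or two, while they are still subconfluent, at about 0.5 to 1 million cells per vial in growth medium or serum with 10% DMSO. Cool them overnight at -80°C in a controlled-rate container, then move them to liquid nitrogen. Record the passage number, test the culture for mycoplasma, and thaw one vial to check recovery before the imaging project depends on the batch.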